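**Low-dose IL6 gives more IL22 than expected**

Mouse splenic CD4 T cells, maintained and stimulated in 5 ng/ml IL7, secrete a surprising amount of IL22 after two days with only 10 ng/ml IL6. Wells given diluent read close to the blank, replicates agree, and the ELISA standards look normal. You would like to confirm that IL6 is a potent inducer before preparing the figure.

Most people first repeat the assay with fresh IL6, carefully matching IL7 across wells and subtracting the diluent reading. This checks the reagent, but any cooperation between the cytokines survives the subtraction. IL7 can be nearly inactive alone and still make a weak IL6 dose look strong. Whether it does so in primary cells is uncertain, as the evidence is limited to one lymphoma line.

Instead, wash away the maintenance medium and set up two IL6 series at 0, 1, 10 and 50 ng/ml. Supply 5 ng/ml IL7 to just one, and include a known IL22 inducer in both. At harvest, measure IL22 and count viable cells.

For each dose, calculate (both cytokines − IL7 only) − (IL6 only − diluent). Positive values in independent preparations suggest that your original figure overstated IL6's own effect. Accept this only if the difference persists per viable cell and the known inducer still works without IL7. If deprivation damages the cells, cut the incubation to 24 hours or keep the minimum IL7 they need, and describe the response as conditional on IL7.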